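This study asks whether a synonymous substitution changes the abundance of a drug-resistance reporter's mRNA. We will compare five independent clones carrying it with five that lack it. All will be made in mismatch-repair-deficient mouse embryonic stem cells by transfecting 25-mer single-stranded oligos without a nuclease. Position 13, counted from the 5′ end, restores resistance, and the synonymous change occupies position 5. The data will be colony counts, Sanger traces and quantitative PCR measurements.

Groups will be defined by sequence. Assigning resistant clones by the oligo they received would dilute any expression difference, because an ordinary backbone usually loses position 5, apparently to an endonuclease acting after annealing.

To fill the variant group, the oligo will carry phosphorothioates at linkages 5–6, 6–7 and 7–8, with phosphodiesters elsewhere. Position 5 will be ordinary DNA and position 13 a locked nucleic acid. This placement should raise retention from roughly a tenth to a large majority. A terminal block would leave the internal cut possible, and a block further inward would rescue only about half.

Because this expectation rests on one locus, we will first pilot protected and unprotected oligos. We will record resistant colonies per cell, the fraction p with both changes, and their product. We will then sequence the smallest number n for which Binomial(n, p) gives at least five clones with 95% probability, which is ten at p = 0.7. Plating will be generous, and spares will be kept. Expression will be compared between verified genotypes, with the clone as the replicate.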